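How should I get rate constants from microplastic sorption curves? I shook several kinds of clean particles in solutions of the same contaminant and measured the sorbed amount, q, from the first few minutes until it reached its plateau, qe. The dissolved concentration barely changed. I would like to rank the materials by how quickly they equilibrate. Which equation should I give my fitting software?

Give it q = qe − (qe − q0)exp(−kt), let q0 float, and delete the (0,0) row even though your particles started clean. Plastics often take up solute unusually fast while internal diffusion layers are developing, and q0 stands for that head start. The familiar qe[1 − exp(−kt)] can only accommodate it by raising k, by as much as about tenfold, and the plot may look fine anyway. Because the inflation varies between materials, your ranking could come out backwards. Freeing q0 won't cure this if the origin stays in your data.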